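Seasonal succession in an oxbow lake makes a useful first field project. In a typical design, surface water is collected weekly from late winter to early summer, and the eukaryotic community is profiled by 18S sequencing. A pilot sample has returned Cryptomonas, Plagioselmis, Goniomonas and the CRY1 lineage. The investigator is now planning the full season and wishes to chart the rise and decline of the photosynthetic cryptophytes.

Base the chart on cells seen to contain chloroplasts. Excluding CRY1 and Goniomonas reads is insufficient, because other aplastidic cryptophytes, sometimes numerous, apparently share genus assignments with phototrophs. Preserve an aliquot in Lugol's solution with every DNA sample, then count and measure chloroplast-bearing cryptophytes in settling chambers. Plot concentration multiplied by mean cell volume, totaled across taxa. How often reads mislead is poorly known, so compare the two series locally. Wherever counts are unavailable, label the curve "cryptophyte 18S relative abundance, plastidic and aplastidic combined."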